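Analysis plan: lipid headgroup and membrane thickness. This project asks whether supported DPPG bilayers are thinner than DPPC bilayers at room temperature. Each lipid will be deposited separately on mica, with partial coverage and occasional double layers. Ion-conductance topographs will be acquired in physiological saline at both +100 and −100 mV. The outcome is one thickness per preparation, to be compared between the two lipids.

Thickness will be taken from steps between first and second bilayers, where identical surface charge gives identical pipette standoff. These steps must disappear in the opposite-bias difference image.

Lipid-to-mica heights will not be averaged across polarities. Because standoff is maximal near neutrality and decreases with charge of either sign, averaging could make anionic DPPG seem thinner through charge alone. The between-polarity difference will serve only as a nearly linear measure of charge contrast. Preparations lacking double layers will be measured by atomic force microscopy at about 100 pN.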